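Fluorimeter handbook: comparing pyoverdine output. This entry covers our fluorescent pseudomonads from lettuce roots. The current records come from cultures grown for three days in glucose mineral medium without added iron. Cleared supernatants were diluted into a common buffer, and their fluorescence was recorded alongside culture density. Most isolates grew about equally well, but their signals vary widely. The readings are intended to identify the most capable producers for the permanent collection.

Grow every isolate on both glucose and succinate before ranking or discarding any. Carbon source changes how much siderophore cells make, so a glucose-only ranking can mislead on any instrument.

1. Wash precultures three times in saline to limit carryover of iron and nutrients.
2. Inoculate separate 20 mM glucose and succinate cultures together, without added iron. Succinate suits many pseudomonads, but neither substrate is best for everything. Include a third, such as 5 mM benzoate, if there is room.
3. Retain full phosphate unless you have checked that less works equally well, because a reduction can restrict growth and production.
4. Sample on days 3, 5 and 9, since output may start late or fall after peaking.
5. Read at a common pH, within the linear range, against matching medium blanks. Multiply by the dilution so samples are comparable.
6. Record density, but do not take good growth as proof of a suitable medium. Equally dense cultures can differ about twofold in pyoverdine.
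7. Rank by each isolate's highest corrected signal, treating close values as ties because fluorescence only approximates concentration.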